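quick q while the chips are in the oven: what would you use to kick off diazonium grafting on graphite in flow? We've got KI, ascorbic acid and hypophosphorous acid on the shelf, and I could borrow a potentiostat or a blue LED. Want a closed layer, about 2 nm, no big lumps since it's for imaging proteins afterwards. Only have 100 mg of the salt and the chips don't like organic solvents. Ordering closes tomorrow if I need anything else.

I'd use ascorbic acid. It works in water at room temperature, needs no electrical contact, and tends to give thin, fairly even films. Treat these as starting conditions:

1. Make fresh 2 mM diazonium in cold 1 mM HCl and, separately, 2 mM ascorbic acid in degassed water. A 5 mL batch takes only about 2 to 3 mg of salt, so you have enough for dozens of runs.

2. Use freshly cleaved graphite and mix the streams just before it, at about 20 µL/min each. Aged mixtures deposit lumps, while unmixed streams graft a stripe.

3. Try 2, 5 and 15 minutes, then immediately flush with dilute acid and plenty of water.

4. Check for pinholes and scratch for thickness by AFM, ideally in your protein buffer. Extend the time if it's patchy, or halve the concentrations if it's lumpy.

Borrow the potentiostat if the layer won't close, since it gives the best control, provided you can fit electrodes. KI is also worth trying, but it can leave iodine and aryl iodide deposits that are hard to remove with water. For a closed layer with KI, start by co-flowing 10 mM solutions for an hour at about one second of residence (channel volume divided by total flow). If it's too thin, run longer or try somewhat faster flow, since slowing down probably lets iodine accumulate and trap the radicals. I'd skip hypophosphorous acid and the LED, which add optimisation without a clear benefit here.

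You need no new reagents, but order 0.2 µm syringe filters and spare AFM tips if you're low.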